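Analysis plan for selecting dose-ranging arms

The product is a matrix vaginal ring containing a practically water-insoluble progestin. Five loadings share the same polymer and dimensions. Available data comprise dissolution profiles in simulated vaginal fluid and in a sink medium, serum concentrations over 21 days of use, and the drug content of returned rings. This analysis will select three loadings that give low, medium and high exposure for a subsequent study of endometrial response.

The conventional analysis scales exposure by sink release or by the square root of loading, which wrongly takes matrix control for granted. Less than a millilitre of fluid surrounds the ring. If it saturates, drug removal sets the delivery rate, and three nominally different arms may receive one dose. We will therefore proceed as follows.

1. We will calculate delivered mass as initial minus residual content. A ceiling will be suspected if aqueous profiles overlap and returned rings retain most of their drug, having released far less than under sink conditions. Confirmation will require similar delivery at two worn loadings, because a closed vessel may saturate when the body does not.

2. Each sink profile will be fitted to P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), where P0 is the burst, A is the fast pool and B = loading − P0 − A. Samples within the first eight hours will define the burst.

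3. With the amounts fixed, both rates will be divided by (1 + γ). We will solve for γ separately at each loading to match mean delivery on day 21. This is essential, because a common factor would carry the laboratory differences into the predictions.

4. We will fit γ against loading, for example with a quadratic, for interpolation only.

5. The slowed release rates will drive a population pharmacokinetic model with separate burst and sustained absorption rates and log-normal variability on γ. Serum concentrations and individual delivered masses will be fitted together.

6. We will withhold an intermediate loading, refit and predict it, aiming for errors within 10% in area under the curve and peak concentration. The approach has little validation, and peaks are less dependable.

At most one arm will come from any confirmed plateau. The others will lie below it, subject to a check that they do not run out during wear.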